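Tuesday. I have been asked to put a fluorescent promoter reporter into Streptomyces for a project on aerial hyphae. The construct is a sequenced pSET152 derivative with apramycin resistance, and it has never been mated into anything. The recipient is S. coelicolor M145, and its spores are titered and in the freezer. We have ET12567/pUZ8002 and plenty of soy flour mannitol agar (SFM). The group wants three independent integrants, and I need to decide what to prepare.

Is there any reason to go beyond the standard mating? With an isolate that has no established protocol, SFM can support growth and still give no exconjugants. In that case I would pour casein starch agar alongside it and try a methylating donor as well.

But this recipient is M145. It routinely takes pSET152 derivatives on SFM, and a new insert does not change which agar suits it. It also restricts methylated DNA, so ET12567/pUZ8002 is the right donor. I will use the usual procedure.

1. I will transform the donor with the reporter and grow it with apramycin, kanamycin and chloramphenicol to an OD600 of about 0.4–0.6. Two washes in plain LB will remove the antibiotics.

2. I will heat about 10⁸ spores in 2×YT at 50 °C for ten minutes and let them cool.

3. I will combine spores and washed donor, spin them down and spread dilutions on SFM with 10 mM MgCl₂. A donor lacking the reporter plasmid will be my negative control, and one carrying empty pSET152 will be my positive control.

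4. After 16–20 hours at 30 °C, I will overlay each plate with 1 mL of water containing 0.5 mg nalidixic acid and 1.25 mg apramycin, then continue incubating.

5. Once colonies are large enough, I will restreak about six on both antibiotics to purify them and remove surviving E. coli. That leaves spares beyond the three requested.

6. I will amplify both integration junctions and check that the empty attachment site is gone, then make spore stocks from three confirmed clones.

7. I will image those beside the parent and the empty-vector strain at identical settings, since hyphae have some fluorescence of their own.

One agar and one donor strain will do, so I can start the transformation today.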